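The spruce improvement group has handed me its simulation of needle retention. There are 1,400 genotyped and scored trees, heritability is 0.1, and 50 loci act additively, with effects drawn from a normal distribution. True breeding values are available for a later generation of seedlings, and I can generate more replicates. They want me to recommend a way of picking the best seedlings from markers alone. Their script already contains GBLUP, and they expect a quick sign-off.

Before signing, I should try a random forest. With 50 loci, it can exploit the largest ones, while GBLUP treats all markers alike beforehand. Few records and low heritability actually favour it. I will tune on a spare replicate, run both models on 20 shared replicates, and calculate paired differences in their correlations with true seedling values, with standard errors. Then I will repeat with 100 and 5,000 loci, where the forest should slip while GBLUP stays level. These expectations rest on one livestock design, so spruce needs this check.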